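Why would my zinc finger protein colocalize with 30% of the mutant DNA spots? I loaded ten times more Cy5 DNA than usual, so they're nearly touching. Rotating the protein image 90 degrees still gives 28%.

This is almost certainly chance overlap. Rotating the image destroys any real pairing, so 28% is your random background, and 30% gives no convincing evidence that the mutant binds. With DNA spots nearly touching, protein stuck anywhere on the surface is likely to be scored as a partner.

1. Return to your usual DNA loading, aiming for about 0.1 to 0.2 spots per square micrometer, so that each position can be fitted cleanly. Image more fields to recover the numbers.

2. Check the protein density too, because the fraction of DNA with a chance partner depends mainly on protein spots per area and your matching radius. If a lane without DNA shows many spots, lower the protein concentration or improve the passivation.

3. Register the channels with multicolor beads and tighten the matching radius to two or three times your combined localization and registration error, often 100 to 200 nm. Halving the radius cuts chance matches roughly fourfold.

4. Run wild-type DNA alongside at the same density, and report both samples with their rotated controls. Aim for a chance level of a few percent, with wild type well above it.

You can reanalyze any well-isolated spots in the current images with the tighter radius, but repeat the experiment before calling the mutant inactive, since this background could hide weak binding.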